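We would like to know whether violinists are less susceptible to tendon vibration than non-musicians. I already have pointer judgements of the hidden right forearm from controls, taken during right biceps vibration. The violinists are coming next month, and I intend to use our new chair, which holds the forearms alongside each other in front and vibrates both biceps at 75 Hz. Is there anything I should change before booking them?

Yes, give both groups the same stimulation and posture. Although only the right arm is reported, vibrating a parallel left arm can shrink the illusion by 2–3°, about a fifth, which you could mistake for musical training. Switch off the left vibrator and reproduce the controls' arm positions. If bilateral vibration is essential, test both groups with the left forearm rotated roughly 90° outward at the same height, where it has little effect. These sizes are unconfirmed in musicians, so pilot left vibration on and off in each position.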